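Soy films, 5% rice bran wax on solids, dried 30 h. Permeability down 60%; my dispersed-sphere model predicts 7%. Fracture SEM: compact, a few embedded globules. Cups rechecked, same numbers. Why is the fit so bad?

Most likely the wax isn't dispersed the way your model assumes. Thirty hours of drying gives it ample time to form a wax-rich layer at the air face, and possibly the underside too. Spheres only make water take a short detour, hence your 7%, whereas a layer adds a resistance in series. Fracture SEM mainly shows relief, so wax-rich and protein-rich zones can look continuous, and your globules show only that some wax stayed inside.

The numbers are plausible too. A 60% drop means 2.5 times the original resistance. If half your wax formed a skin, it would be about 3 µm thick on a 100 µm film and would need to be only about 50 times less permeable than the soy matrix, which is well within reach for wax.

The quickest check is to compare water contact angles and ATR-FTIR wax bands, near 2850 and 2920 cm⁻¹, on both faces against a wax-free film. These are only supporting evidence, since roughness affects the angles and infrared can miss patchy wax. To see the layers, stain the wax with Sudan III before emulsifying, cast as usual, and examine cross-sections at about 200×, ideally by differential interference contrast. Look for colored bands at both faces, using the control to rule out edge effects.

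Then wipe each enriched face of an unstained film with warm heptane in a fume hood, dry, recondition and rerun the cups, treating the control identically. Rice bran wax dissolves poorly when cold, so confirm that the infrared bands have weakened. If much of the barrier disappears, use a series model: total thickness divided by overall permeability equals the sum of that ratio for each layer. Keep the sphere model for the interior only.

If the stain is spread through the thickness and neither face is enriched, the next candidate is crystal shape. Rice bran wax can form needles or platelets, and platelets obstruct diffusion much more than spheres, although you'd need well-aligned ones with aspect ratios of several tens. Look with polarized light and, if they're present, try Nielsen's model. Failing that, the matrix itself may have changed, especially if only the wax formulation was heated and homogenized. An identically processed wax-free control will settle that.

Record which face points toward the humid side in the cups, since layered films can give different values each way, and keep the drying time fixed, since shortening it could cost you barrier.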